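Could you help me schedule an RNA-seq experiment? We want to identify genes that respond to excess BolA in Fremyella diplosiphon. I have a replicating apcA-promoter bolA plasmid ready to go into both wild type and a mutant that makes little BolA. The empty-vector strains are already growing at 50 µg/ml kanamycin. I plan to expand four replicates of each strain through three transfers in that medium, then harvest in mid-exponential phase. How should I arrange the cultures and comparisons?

Settle the kanamycin concentration before booking the sequencing, because at 50 µg/ml you are unlikely to have overexpressing cells to harvest. Such strains may sustain only about a tenth of what the empty vector allows. The likely cause is selection for extra plasmid copies, which drives BolA to lethal levels. A partial reduction could leave you sequencing dying cells and attributing their stress response to BolA.

1. Include low-dose plates when recovering transformants. This is a precaution, as suitable plate doses are not established.
2. Begin liquid cultures at 3.5 µg/ml, with reserves near 2 µg/ml. In wild type, do not count on going higher.
3. In each background, test 50, 25, 12.5, 6.3, 3.1 and 1.6 µg/ml, with plasmid-free cells in parallel. The mutant may tolerate somewhat more because it starts with less BolA, but expect single digits there too.
4. Continue for several subcultures, at least as many as your expansion requires. This is the step to protect if time is short, since a first culture can thrive at about four times the lasting limit. Centrifuge a sample at each transfer and reject any dose that gives a blue or pink supernatant, the sign of lysis.
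5. Choose a concentration at which both overexpressors keep growing intact and retain the plasmid. If it fails to kill plasmid-free cells, start replicates from early passages and check the plasmid frequently. Do not push back into the lytic range.
6. Verify excess BolA by immunoblot against the empty-vector strains at that concentration. Detecting the plasmid does not establish overexpression.
7. Expand all four strains at this shared dose, so that antibiotic exposure does not confound the expression differences. Inspect the supernatants again at harvest.

Then balance the strains across extraction batches and compare each overexpressor with the empty-vector control in its own background. The suggested doses have a narrow evidence base, so let your passaging results decide.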